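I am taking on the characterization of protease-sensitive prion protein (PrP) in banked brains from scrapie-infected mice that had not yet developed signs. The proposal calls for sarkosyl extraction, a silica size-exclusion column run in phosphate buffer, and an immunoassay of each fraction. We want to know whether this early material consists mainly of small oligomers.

Small oligomers are plausible here. They can be the main form early in infection, although labs disagree about that, so I need evidence from these brains.

Late elution would not be enough. Some detergent-treated, protease-resistant prions from late-disease rodents leave Superdex 200 near albumin in detergent-free buffer while still being large. My matrix and my form of PrP are different, so that only gives me a reason to look.

The main job is to run both extract and column peak through 4–48% iodixanol at 200,000 × g for 1 h at 4 °C, with 15–665 kDa markers and samples matched to the density at the top. I will omit protease, which would destroy my target, and include uninfected brain to locate normal PrP. Shape and density affect migration, so I will quote bounds. Any scattering measurement gets a sarkosyl-only blank.

Adding detergent to the eluent might expose retention, but it would not validate the calibration. I will call this material small oligomers only if it also sediments slowly and can be distinguished from normal PrP.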